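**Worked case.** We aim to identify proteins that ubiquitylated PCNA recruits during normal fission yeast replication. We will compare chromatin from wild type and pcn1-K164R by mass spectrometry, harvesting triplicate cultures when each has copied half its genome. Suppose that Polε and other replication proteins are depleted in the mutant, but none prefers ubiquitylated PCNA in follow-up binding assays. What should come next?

A difference in cell-cycle stage is the obvious suspect, but the harvests are matched for progress.

Consider instead that every candidate comes from one supposedly selective mutant. An alteration aimed at one interaction often spoils others nearby. A standard lipid-binding mutant of the scaffold TKS5 fails to reach endosomes mainly because it has also lost a protein partner.

If K164R similarly spoils PCNA's everyday work, the list will include proteins that never depended on ubiquitin, and refining the binding assays will waste effort. The allele probably is partly defective: its low bound Polε can be absent from strains lacking the ubiquitin ligase Rad18 or the SUMO ligase Pli1, and its bulk slowing absent from rad18Δ. This has not held uniformly across laboratories and needs checking locally.

Repeat the comparison with rad18Δ as the principal mutant, including K164R, their double and pli1Δ. Keep candidates that fall in both rad18Δ and K164R and no further in the double. Add a late-S-phase harvest, since losing ubiquitylation should show up there as less loaded PCNA, along with lagging late regions and more single-stranded gaps.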